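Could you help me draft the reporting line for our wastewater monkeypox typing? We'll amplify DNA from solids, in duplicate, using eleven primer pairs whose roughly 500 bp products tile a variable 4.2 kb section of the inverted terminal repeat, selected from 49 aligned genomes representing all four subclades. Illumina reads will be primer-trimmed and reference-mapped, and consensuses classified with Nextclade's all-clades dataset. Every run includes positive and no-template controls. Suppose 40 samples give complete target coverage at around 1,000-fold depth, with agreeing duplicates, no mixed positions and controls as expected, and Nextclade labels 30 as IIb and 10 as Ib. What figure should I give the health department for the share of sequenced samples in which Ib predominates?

I'll follow the DNA from the sewer onwards. The solids collect virus from people who shed very different amounts, and extraction recovers only part of it. I see no reason for that recovery to favour one subclade appreciably, but it means the result describes samples and cannot be read as a share of cases.

At amplification, a primer mismatch could leave one subclade behind. To reverse which appears dominant without leaving mixed positions, it would have to suppress that subclade almost completely across the informative amplicons in both duplicates. That is unlikely with eleven pairs designed around all four subclades, complete coverage and both types being recovered. A depth of 1,000 can come from few starting molecules, but agreeing duplicates argue against a chance draw of a minority type. Both terminal repeats contribute template in either subclade, so the duplication adds no expected bias, and trimming keeps primer sequence out of the consensus.

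Classification then leaves about 98% of the genome unread, so I ask whether the distinguishing mutations are left there too. Clades I and II differ by very roughly half a percent, which would give about twenty differences in 4.2 kb even before choosing a variable region. Confusing Ib with IIb would require losing or miscalling most of these, which complete, unmixed coverage makes implausible. Separating Ia from Ib rests on fewer sites, but the region was selected with both represented, and nothing here suggests an ambiguous assignment.

I would give the department 25%, with this line: "Clade Ib was the predominant monkeypox virus subclade in 10 of 40 sequenced wastewater samples (25%), and clade IIb in the remaining 30 (75%), based on sequencing a 4.2 kb region of the inverted terminal repeat. These figures describe samples and do not estimate the proportion of infections."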